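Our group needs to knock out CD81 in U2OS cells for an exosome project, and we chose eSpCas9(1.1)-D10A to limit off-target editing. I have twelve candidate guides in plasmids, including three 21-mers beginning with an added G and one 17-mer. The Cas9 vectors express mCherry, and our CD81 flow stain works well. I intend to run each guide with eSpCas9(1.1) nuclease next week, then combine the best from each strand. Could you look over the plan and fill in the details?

Skip the nuclease round and make pairs your first experiment. A guide that cuts badly with a high-specificity nuclease can be an excellent partner with the matching nickase, even if its spacer is extended or truncated. Your plan could eliminate half of the best pair. The nuclease needs both HNH and RuvC while D10A needs only HNH, which may explain this, as may compensation by a strong partner.

1. Keep eSpCas9(1.1)-D10A, which combines good activity with good mismatch discrimination. HF1, evoCas9 and xCas9 nickases tend to be weaker.
2. From all twelve guides, write down every opposite-strand pair with outward-facing PAMs and spacing up to about 100 bp. Include the 21-mers and the 17-mer, with several partners each where possible.
3. Transfect each pair with the nickase in three independent replicates. Add a non-targeting control and each guide alone, topping up to the same total DNA. Lone guides should give little knockout, so do not rank on them.
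4. Read mCherry around day 3 and CD81 around day 10.
5. Score each well as (CD81-negative fraction − non-targeting background) / mCherry-positive fraction.
6. Order the pairs by score, treating gaps within replicate variation as ties. Discard a guide only when all its pairs are clearly beaten.
7. Repeat the front-runners and sequence amplicons covering both nicks. Expect mainly deletions, which may bridge close nicks or gather at one of two distant nicks.
8. Take the best reproducible pair, using predicted off-targets to break ties.

If nothing works well, compare ordinary D10A or Sniper-Cas9-D10A before redesigning. Sniper gives up some specificity but is more tolerant of short spacers.

Support for this approach comes from plasmid work at a few targets, so I cannot promise a particular gain or that two inactive guides will work together. Also check whether each added G matches the genome. A fully matched 21-mer can be rescued, but only your own pairs will show whether a mismatched one can.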